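One extra galactose caps some sugar chains in zebrafish eggs. The bovine enzyme used to reveal terminal galactose cannot remove it, although the linkage is one it is sold to cut. The chain's chromatographic peak stays put and is scored negative, while ordinary control chains digest perfectly.

Calcium can also hide, when its uptake into red cells is followed by magnetic resonance of a binding compound. Part of the complex, probably attached to protein, gives a signal too broad to notice at room temperature. The mechanisms differ, but each measurement omits an unexpected form while appearing technically sound.

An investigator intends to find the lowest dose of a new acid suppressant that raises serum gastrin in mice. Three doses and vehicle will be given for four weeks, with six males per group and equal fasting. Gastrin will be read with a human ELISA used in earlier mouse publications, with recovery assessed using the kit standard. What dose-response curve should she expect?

Her quality check, too, involves only the expected form. The kit standard is the chain that digests, whereas the animals' own hormone may be the one that goes unscored. True gastrin should climb as acid is suppressed, yet the measured curve could be shallow or level, making effective doses seem inactive.

Publication in mice is no protection, since at least one such kit misses established hypergastrinaemia. Poor recognition is a candidate cause, along with inadequate sensitivity and serum background. She should therefore supplement spikes and dilutions with sera from four mice genetically unable to secrete acid and four matched normals. Because she seeks a threshold, she should also dilute the high sera into the normal range. If the control difference is absent or strongly compressed, no dose can be called inactive, and reserved aliquots should go to a mouse-validated radioimmunoassay.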